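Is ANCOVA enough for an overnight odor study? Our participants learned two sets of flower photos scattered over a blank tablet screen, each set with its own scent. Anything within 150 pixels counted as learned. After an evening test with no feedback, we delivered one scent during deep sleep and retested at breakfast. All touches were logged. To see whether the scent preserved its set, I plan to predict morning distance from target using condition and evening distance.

Accepted answer: That model addresses accuracy, but it can miss preservation. With your pass rule, people go to bed remembering somewhat displaced positions, and the scent plausibly maintains those. A tulip placed 60 pixels left of target at night and 60 pixels right at breakfast has traveled 120 pixels, yet your model sees two identical numbers.

The key change is to calculate the Euclidean distance between each flower's evening and morning touches. Prespecify this drift as your stabilization outcome, then do the following.

1. Discard probable evening guesses, such as errors over two standard deviations above the sleeper's average, and balance the sets on evening error.
2. Ignoring condition, see whether average drift is smaller than average morning error in most sleepers. If it isn't, the displacements may be mostly response noise, and error is safer.
3. Take unscented minus scented mean drift for each sleeper and run a one-sample test against zero. A positive difference supports stabilization.

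Publish your accuracy analysis beside it. Persistent displacements are well supported, but it is less certain that drift detects cueing more readily.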